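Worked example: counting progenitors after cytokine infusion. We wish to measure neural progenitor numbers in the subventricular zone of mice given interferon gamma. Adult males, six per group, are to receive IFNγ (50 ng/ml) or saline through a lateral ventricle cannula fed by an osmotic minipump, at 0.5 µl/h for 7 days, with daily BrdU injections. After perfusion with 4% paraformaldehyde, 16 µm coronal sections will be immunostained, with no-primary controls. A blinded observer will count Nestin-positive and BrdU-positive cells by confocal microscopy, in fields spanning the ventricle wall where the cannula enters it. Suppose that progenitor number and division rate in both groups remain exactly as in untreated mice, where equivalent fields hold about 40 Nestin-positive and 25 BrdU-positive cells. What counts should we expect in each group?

The obvious expectation is about 40 Nestin-positive and 25 BrdU-positive cells per field in both groups, since the progenitors have not changed. That follows only if the markers label the same populations as in untreated mice.

Could inflammation from the infusion add other labelled cells? It would matter little in fields far from any damage, but these fields lie where a cannula has pierced the ventricle wall and remained for a week. Reactive astrocytes around such a wound switch on Nestin within days. Microglia, macrophages and other glia divide there, and daily BrdU injections will label them cumulatively. These cells could readily number in the tens per field, comparable to the baseline counts, although the exact excess cannot be predicted. Blinding and no-primary controls will not remove them, because their staining is real.

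The saline group shares the wound, but that does not make either count a progenitor count. IFNγ may also alter the glial response, creating a difference between groups that would be wrongly credited to progenitors. We should count well away from the track, or in the opposite subventricular zone, using Iba1 to exclude microglia and Mash1 or doublecortin to identify the neurogenic lineage. GFAP alone will not settle it, since the stem cells also express it.

As designed, both groups should give counts above 40 and 25, possibly higher still with IFNγ, despite having no extra progenitors.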